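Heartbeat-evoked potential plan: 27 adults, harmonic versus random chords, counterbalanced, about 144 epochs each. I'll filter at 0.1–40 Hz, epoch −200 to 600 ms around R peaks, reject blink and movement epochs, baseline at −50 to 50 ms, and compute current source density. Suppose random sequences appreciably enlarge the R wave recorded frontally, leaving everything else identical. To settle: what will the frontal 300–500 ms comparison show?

At first sight the comparison should show nothing, because the R wave is over long before 300 ms and later activity is identical.

However, the −50 to 50 ms baseline contains the R wave, and its mean is subtracted from every point in the epoch. A larger positive R wave raises that mean and pushes the whole corrected waveform down. As a rough illustration, an extra 3 μV averaged over 30 ms adds about 0.9 μV to the baseline, shifting the late window by −0.9 μV, comparable to a typical heartbeat-evoked effect. Averaging preserves this systematic offset. Current source density reduces its spatially broad part, but any frontal difference surviving the transform carries through.

The comparison should therefore show a spurious difference, with random sequences more negative if the frontal R deflection is positive, and more positive if it is negative. I'll move the baseline ahead of the QRS complex, to about −200 to −100 ms, and also analyse without baseline correction. The late difference should then disappear.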